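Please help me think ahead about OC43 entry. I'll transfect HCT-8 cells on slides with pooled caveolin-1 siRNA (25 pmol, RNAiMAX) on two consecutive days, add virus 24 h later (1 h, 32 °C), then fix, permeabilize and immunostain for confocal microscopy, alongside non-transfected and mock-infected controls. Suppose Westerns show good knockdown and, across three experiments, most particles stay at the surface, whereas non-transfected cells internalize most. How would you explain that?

Particles that remain at the surface have attached successfully but have not been taken up, which points to an internalization defect. The question is whether caveolin-1 loss or the handling produces it.

The transfected cells also receive two doses of cationic lipid and RNA, which the non-transfected cells never see. Lipid complexes bind anionic surfaces, enter endosomes and can stress cells, so they could disturb uptake. To explain this result, however, they would have to stop most entry a full day after the last dose while leaving attachment intact. RNAiMAX at ordinary doses generally leaves endocytosis working, making this unlikely in healthy monolayers. The RNA could also silence unintended genes, but pooling dilutes each sequence's effects, and an accidental block of this size is less likely than an effect of the confirmed knockdown.

The remaining steps are shared. Incubation at 32 °C slows trafficking, but the controls show that an hour is sufficient on these slides. Fixation and detergent can extract membrane and loosely bound particles, while permeabilization lets antibody reach both internal and external virus. Location therefore has to be judged from confocal stacks against a cell boundary, such as cortical actin. None of these steps should move most particles to the surface in only one group, and mock infection covers nonspecific staining.

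The likeliest explanation is that OC43 needs caveolin-1 for efficient internalization into HCT-8 cells, consistent with caveolar endocytosis. Virus still binds its sialylated receptors, but uptake is blocked or substantially delayed. A non-targeting siRNA delivered on the same schedule is worth including and should resemble the non-transfected cells. Normal transferrin uptake would confirm that endocytosis is broadly intact, and early colocalization of virus with caveolin-1 would support direct use of caveolae. Whether this route leads to productive infection requires a separate, later readout.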